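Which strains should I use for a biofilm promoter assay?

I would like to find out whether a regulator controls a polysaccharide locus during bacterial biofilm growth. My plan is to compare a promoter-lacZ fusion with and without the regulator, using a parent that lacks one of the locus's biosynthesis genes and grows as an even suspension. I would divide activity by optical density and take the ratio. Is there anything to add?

Add the same comparison in a parent that still makes matrix. A deletion can alter a regulator's measured effect even when both strains carry it.

The established case is Vibrio fischeri ES114 growing statically in LBS plus calcium. Removing LitR there gives about twice the sypA reporter activity if sypQ is deleted, and very little extra if the locus is intact. With shaking, there is no clear increase even without sypQ. Whether other promoters, deletions or species behave this way is an open question, so check yours as follows.

1. Put the reporter into wild type, the regulator mutant, the matrix mutant and the double mutant. Include a promoterless control.
2. Grow them all under the biofilm-forming conditions you care about.
3. Take and assay the aliquot you would normally use.
4. Lyse all the remaining culture, including growth on the surface and vessel walls. Complete harvesting is still an unproven remedy here, but it is the first one to try for cells that a pipette might miss.
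5. Confirm by microscopy that the cells have lysed, assay the lysate and normalize to protein.
6. For each background, divide activity without the regulator by activity with it. Do this separately for aliquots and whole cultures.

If clumps remain, or the signals scarcely clear the promoterless control, you have no verdict and need to improve the assay. If the backgrounds disagree only in aliquots, that points toward measurement bias. A disagreement that persists after full recovery and lysis supports a biological difference, although it does not tell you the mechanism.

Let the whole cultures choose your strains. When their fold effects are similar, use the nonclumping pair and benefit from its more reliable optical density. When they differ, base your biofilm conclusion on the whole-culture result from the matrix-producing pair.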